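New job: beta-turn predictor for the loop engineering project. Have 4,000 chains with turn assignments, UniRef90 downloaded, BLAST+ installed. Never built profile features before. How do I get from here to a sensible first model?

Start with PSI-BLAST profiles in a sliding window, feeding a small neural network.

- Format the database with `makeblastdb -in uniref90.fasta -dbtype prot -out uniref90`.
- For each chain, run `psiblast -query chain.fa -db uniref90 -num_iterations 3 -inclusion_ethresh 0.001 -num_alignments 5000 -save_each_pssm -save_pssm_after_last_round -out_ascii_pssm chain.pssm -out chain.log`. Time twenty first, as this is the slow step, and switch to UniRef50 if necessary.
- Stack the first 20 score columns from rounds 1 and 2 as raw log-odds, reusing round 1 if the search converges early and using BLOSUM62 rows when there are no hits. Later rounds recruit distant relatives whose local structure can differ. Add one-hot residues and predicted secondary structure, since DSSP assignments as inputs would leak the answer.
- Check that profile and label sequences match, and mask unresolved residues. Decide whether a positive means any residue in a turn or just its start; the former is the usual benchmark.
- Cluster at 25 to 30% identity and split whole clusters 80/10/10.
- Use a window of nine residues, one hidden layer of about 100 units, and early stopping, with logistic regression as a baseline. Early rounds and raw scores are not always best and may not suit turns, so check round 3 alone and sigmoid scaling on validation data.

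Only about a quarter of residues lie in turns, so report MCC, precision and recall, choosing the threshold on validation data. An MCC of 0.4 to 0.5 is respectable.

If you will mainly score designed loops, try ESM-2 embeddings next, because PSSMs barely change with a few substitutions.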